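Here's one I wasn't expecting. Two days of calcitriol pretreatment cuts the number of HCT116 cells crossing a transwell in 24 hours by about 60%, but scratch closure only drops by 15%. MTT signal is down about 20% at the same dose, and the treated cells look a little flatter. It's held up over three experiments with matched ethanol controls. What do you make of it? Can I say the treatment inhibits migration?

Probably yes, but for now I'd write "calcitriol pretreatment reduces transwell migration" and report the scratch and MTT alongside it. A 20% MTT drop is unlikely to explain a 60% loss, provided you seeded equal viable numbers after pretreatment.

My best guess is that the cells have become more epithelial and adhesive. Calcitriol can induce E-cadherin in colon cancer cells, and the flattening fits. That would hinder squeezing through pores more than advancing as a sheet, and on a crowded membrane, stickier cells may hold each other on top without being any slower. Stain for junctional E-cadherin and F-actin, and check for clumps at seeding and before swabbing. Run both groups at 20,000 and 200,000 cells per 24-well insert, fix together at 8 to 16 hours, and count whole membranes. A deficit that shrinks or reverses with sparse seeding points to crowding. Weaker chemotaxis is the next possibility, since a scratch has no imposed gradient. Compare serum below only with equal serum on both sides, where a purely chemotactic defect should largely disappear.

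Growth may contribute to both readouts, and could explain the entire scratch effect. Next time, plate the same suspensions in parallel wells and normalize to direct cell counts at the endpoint, since MTT also reflects metabolism. Run the scratch in about 1% serum, and keep calcitriol exposure the same in both assays.

If the transwell deficit survives that correction and sparse seeding, your claim is sound. To say the cells actually move more slowly, track them individually by time-lapse.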